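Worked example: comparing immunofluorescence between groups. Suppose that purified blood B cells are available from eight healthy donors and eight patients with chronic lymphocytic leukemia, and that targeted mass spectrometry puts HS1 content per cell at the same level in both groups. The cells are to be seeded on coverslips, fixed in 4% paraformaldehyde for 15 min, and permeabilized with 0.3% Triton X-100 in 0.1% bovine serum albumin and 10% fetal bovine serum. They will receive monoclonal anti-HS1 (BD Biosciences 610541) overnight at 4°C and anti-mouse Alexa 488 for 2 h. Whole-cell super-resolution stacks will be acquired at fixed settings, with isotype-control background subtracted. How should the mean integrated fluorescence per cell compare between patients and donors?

Integrated fluorescence should follow HS1 content if the antibody is specific and detects the same fraction of the protein in both groups. A false difference with clean controls would therefore have to arise in recognition or retention, neither of which an isotype control tests.

One candidate is cortactin, which resembles HS1 in its actin-binding repeats and SH3 domain and can be elevated in chronic lymphocytic leukemia. Binding to it would make patients look brighter without affecting the isotype control or the mass spectrometry. However, the monoclonal's single epitope would have to be shared, and cortactin would have to be abundant relative to HS1, the predominant family member in lymphocytes. As a rough illustration, extra cortactin equal to a fifth of the HS1 content, recognized a tenth as well, adds only 2%. A 20% excess would need essentially full cross-reactivity at that abundance. Homology makes this possible, but nothing given makes it likely.

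A second candidate is unequal detection of HS1 itself. Its phosphorylation and cytoskeletal association can differ in leukemic cells, which might alter epitope access or extraction by Triton. Losses common to both groups cancel, so only the difference matters. Fixation precedes the detergent, and the cells are of similar size and handled alike, so a modest shift is more plausible than one exceeding the variation among donors. Redistribution alone has little effect on a sum taken over the whole cell.

Mean integrated fluorescence per cell should therefore be about the same in patients and donors, with a ratio near one, even if the staining patterns differ. A clear difference would point first to the staining rather than to HS1 abundance, and would then justify testing the antibody on HS1-deficient, cortactin-expressing cells and repeating the comparison with a second epitope.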